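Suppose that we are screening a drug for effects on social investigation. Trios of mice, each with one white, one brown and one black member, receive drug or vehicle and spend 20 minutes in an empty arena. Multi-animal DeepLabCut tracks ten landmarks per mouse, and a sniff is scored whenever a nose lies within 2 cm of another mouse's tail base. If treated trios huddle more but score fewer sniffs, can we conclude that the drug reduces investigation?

Notice that the event being counted happens just when its participants are hardest to tell apart. A tracker that builds individuals out of detected points tends to lose points where bodies overlap, probably because it cannot decide which body they belong to. Any rule that requires those points then treats a missing measurement as an absent event.

A sniff requires both a nose and a tail base. The treated mice huddle more, so they have more opportunity to lose one or the other, and their score is liable to be pushed down further than the controls'. The drug could appear to reduce investigation while leaving it unchanged, or even increasing it. The conclusion is therefore not yet justified, and enlarging the training set is unlikely to rescue it.

With a fixed, visibly distinct group, single-animal DeepLabCut can deliver more correct contact keypoints than the multi-animal mode. Create a project with `multianimal=False` and 30 body parts, from `white_nose` to `black_tailbase`. Label every mouse in each chosen frame, with many huddles, adding about 200 frames at a time until held-out accuracy stops rising.

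Then hand-label unseen crowded and uncrowded scenes from both treatments. Compare the two projects by correct points divided by all hand-labeled points, since dividing by predicted points conceals the gaps. Count misplaced points and wrong body parts too, because single-animal mode can increase them and so create false sniffs. Rescore sniffing with the project that recovers more of the true points.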